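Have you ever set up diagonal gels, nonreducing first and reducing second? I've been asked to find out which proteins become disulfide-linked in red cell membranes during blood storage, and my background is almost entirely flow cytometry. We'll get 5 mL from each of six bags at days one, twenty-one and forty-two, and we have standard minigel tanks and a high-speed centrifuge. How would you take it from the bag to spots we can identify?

I haven't run gels myself, but I'd make ghosts, blocking free thiols first so that disulfides can't form during handling.

On each sampling day, wash the cells three times in PBS, removing any buffy coat, and incubate with 20 mM N-ethylmaleimide (NEM) for 20 minutes. Lyse 1 mL of packed cells in 30 mL of cold 5 mM phosphate, pH 8, with 1 mM EDTA, 5 mM NEM and protease inhibitors. Spin at 20,000 g for 20 minutes, wash until pale and store at −80 °C. Aspirate carefully, as ghosts pellet loosely.

Warm 50 µg in nonreducing SDS buffer at 37 °C and run on a 4 to 12% gel. Cut out the lane, including the well, where large complexes lodge. Soak it in SDS buffer with 100 mM DTT for 30 minutes, then seal it across a thicker gel with agarose and run again.

Stain with colloidal Coomassie. Spots below the diagonal were disulfide-linked, and vertically aligned ones are candidate partners. Excise them for LC-MS/MS, telling the facility about the NEM.

Run each bag's time points together, with a prereduced negative control and cells treated with diamide before NEM as a positive. If spectrin complexes won't enter, cut out the gel top and submit it directly.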